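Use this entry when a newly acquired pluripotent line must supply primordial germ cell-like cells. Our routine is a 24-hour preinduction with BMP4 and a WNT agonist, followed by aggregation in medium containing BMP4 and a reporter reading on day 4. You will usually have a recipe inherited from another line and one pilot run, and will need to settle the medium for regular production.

1. Hold preinduction constant, because BMP signaling remains necessary.
2. Titrate aggregate BMP4 from zero to 200 ng/ml with equal replication. Following this preinduction, extra BMP4 inhibits some lines, so the inherited dose may be the worst.
3. Define negatives with undifferentiated and reporter-free cells, never BMP4-free aggregates, which could hold your largest positive population.
4. Select on percentage and yield (positive fraction × live cells per aggregate), accepting zero if it wins and germ cell markers agree.
5. Repeat for every clone, since support for omission is limited.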